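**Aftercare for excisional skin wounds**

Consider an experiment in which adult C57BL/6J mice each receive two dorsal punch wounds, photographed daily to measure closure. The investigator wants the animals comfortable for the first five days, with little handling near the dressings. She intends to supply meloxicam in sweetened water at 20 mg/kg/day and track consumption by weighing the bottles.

This regimen can harm mice without maintaining drug levels. In healthy animals of this strain, five days produces patchy inflammation of the stomach and small intestine. Overt illness mostly affects females, about one in ten of which reach humane endpoints with intestinal lesions and peritonitis. Meanwhile, plasma concentrations that look sufficient in the morning sink below the estimated therapeutic range before dark. That range comes from cats and dogs, so a lapse in relief is possible but unproven.

Begin instead with a small trial of carprofen, whose levels vary less. Record weight every day. Once the first day has passed, assay plasma from a few males and females at the close of both the night and the day. Poor evening levels or substantial weight loss require a new regimen. Because carprofen is not known to control pain better, score grimacing and attention to the wounds, and treat breakthrough pain. Inspect the gut even if weight holds.

A single subcutaneous meloxicam injection of 5 mg/kg supplies up to six hours of target exposure, but repetition is no solution: repeated doses of 10–20 mg/kg can be fatal, and smaller ones have no established safe, continuous schedule. For these wounds, validate carprofen and apply the same regimen to every group.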